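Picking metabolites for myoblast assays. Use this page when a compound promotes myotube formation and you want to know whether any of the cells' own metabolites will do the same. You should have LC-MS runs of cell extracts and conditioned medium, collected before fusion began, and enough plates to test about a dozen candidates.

1. Include a related compound that reaches its target without promoting fusion, since even huge responses can be incidental.
2. Rank highest the metabolites that only the active compound changes, whether up or down. Selecting only increases can lose exported signals.
3. Reopen raw medium files and integrate each candidate with no cutoff, since peak picking misses dilute material. Favor those rising outside, without dropping undetectable ones.
4. Assay the exact leaders at several doses for fusion and survival. Evidence for these priorities is slim, and a fall may merely mean consumption.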